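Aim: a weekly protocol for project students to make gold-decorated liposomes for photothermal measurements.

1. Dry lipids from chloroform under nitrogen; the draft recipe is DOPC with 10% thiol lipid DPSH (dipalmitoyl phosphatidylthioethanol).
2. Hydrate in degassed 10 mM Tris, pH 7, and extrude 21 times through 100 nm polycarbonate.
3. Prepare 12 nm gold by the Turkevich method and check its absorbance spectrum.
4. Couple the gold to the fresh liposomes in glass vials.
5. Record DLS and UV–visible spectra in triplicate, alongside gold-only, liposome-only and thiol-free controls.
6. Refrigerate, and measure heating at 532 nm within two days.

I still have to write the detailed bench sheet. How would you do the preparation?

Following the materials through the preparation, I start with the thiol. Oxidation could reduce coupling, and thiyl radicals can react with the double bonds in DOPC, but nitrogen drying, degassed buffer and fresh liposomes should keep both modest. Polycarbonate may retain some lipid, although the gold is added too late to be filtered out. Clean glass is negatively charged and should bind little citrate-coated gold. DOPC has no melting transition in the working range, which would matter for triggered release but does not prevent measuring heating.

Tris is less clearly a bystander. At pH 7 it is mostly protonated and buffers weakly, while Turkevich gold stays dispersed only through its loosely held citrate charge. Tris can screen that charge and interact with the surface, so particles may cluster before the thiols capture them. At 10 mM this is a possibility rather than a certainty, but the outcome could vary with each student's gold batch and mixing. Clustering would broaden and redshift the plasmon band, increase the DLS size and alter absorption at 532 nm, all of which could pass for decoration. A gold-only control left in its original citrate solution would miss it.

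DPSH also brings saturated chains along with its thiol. Those should be tolerable at 10% in fluid DOPC, and running the planned gold-only control in Tris will cover clustering. But if the gold stays dispersed because it is negative, what charge does it meet at the vesicle? DOPC is zwitterionic, whereas the phosphate of DPSH has nothing to cancel it. The lipid that supplies the anchor therefore also makes the membrane repel the gold. With so little salt to screen that repulsion, most particles may never come close enough to bond to sulfur. More DPSH would raise the barrier, and enough salt to remove it could aggregate the colloid. Students would risk measuring the heating of free gold beside bare liposomes.

I would make the vesicles positive by including DOTAP, starting from DOPC:DOTAP:DPSH at about 65:25:10 by mass, with the same DOTAP content in the thiol-free control because attraction alone can attach particles. My one added check would be a clearly positive zeta potential in Tris before coupling. Students can then stir 100 µL of extruded liposomes at 3 mg/mL into 220 µL of colloid containing about 1 mM gold, and continue stirring for two hours at room temperature. A modestly larger single DLS population together with a small plasmon red shift would support decoration.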